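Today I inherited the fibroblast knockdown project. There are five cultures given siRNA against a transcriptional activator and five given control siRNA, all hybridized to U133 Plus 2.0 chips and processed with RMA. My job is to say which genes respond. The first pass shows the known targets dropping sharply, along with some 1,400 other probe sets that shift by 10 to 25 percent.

Unchanged genes keep roughly the same rank on every chip, even when the intensity scale warps. That lets me measure any warp RMA left behind, which mostly downward regulation makes likelier. It could be producing most of those 1,400 calls.

I'll look at M-versus-A plots (log2 difference against average), both between groups and for each chip against a reference r, the per-probe-set mean with 25% trimmed off each tail. An arch, slope or S means correcting before testing.

With controls excluded and N rows remaining, I'll rank each chip, compute rank variances over all ten, and eliminate the worst (N − 5000)/4. Four passes leave 5,000. Re-ranking between passes is essential because the falling targets displace their unchanged neighbors.

For each chip's log2 values x, I'll fit lowess at span 0.25 to M = x − r versus A = (x + r)/2 on that set alone, protecting the real repression. Every value then becomes x minus its fitted M. I want flat plots and lower replicate variance before I retest and compare the two lists.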